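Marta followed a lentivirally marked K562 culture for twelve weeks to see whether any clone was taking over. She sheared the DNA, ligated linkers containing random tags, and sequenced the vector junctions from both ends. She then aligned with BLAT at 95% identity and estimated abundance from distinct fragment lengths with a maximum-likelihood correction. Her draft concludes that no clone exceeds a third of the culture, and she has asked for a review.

The conclusion is premature, because the largest clone could be missing from the table. Reads from one site share a flank, so a local difference from the reference can push nearly all of them below 95% identity.

Marta should realign with BWA-MEM without a whole-read cutoff. She should require an exact match for the first three genomic bases and at least 60 aligned bases, keeping reads in repeats only at high mapping quality. She should report ambiguous hits separately, merge positions within about seven bases, and inspect any site whose abundance jumps.

Fragment lengths also understate large clones, even after correction, because the available lengths run out. Her tags are unique molecular identifiers, so she should divide each site's distinct tags by the sum over all sites and compare that with read fractions.

The evidence for these failures comes from one cell line, and most clones tolerate strict filtering. She should therefore test her settings on known clones, expecting k sites near 1/k each for k copies, then fix them across all timepoints.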